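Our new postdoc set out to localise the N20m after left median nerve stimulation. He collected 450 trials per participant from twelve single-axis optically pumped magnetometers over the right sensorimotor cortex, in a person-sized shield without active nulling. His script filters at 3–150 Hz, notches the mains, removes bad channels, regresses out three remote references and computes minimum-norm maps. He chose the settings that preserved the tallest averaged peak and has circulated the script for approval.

Most people would begin by protecting the peak, as he did. However, height says nothing about the interference left after regression, which in this shield may pull the maximum away from its generator. First-order homogeneous field correction can halve the peak and still give a cleaner map.

He should form M = I − N pinv(N) from the n × 3 matrix N of unit sensor orientations. He should apply M to the regressed data and the lead field, re-estimate the covariances, and invert at rank n − 3.

The two pipelines should then compete on signal-to-noise ratio, using identical trials and channels. That ratio is |peak mean − baseline mean| / baseline standard deviation, with a 3 ms peak window and a baseline from −200 to −100 ms, at both sensor and source levels.

I would keep the correction if the ratio improves across participants and the maximum sits near the central sulcus, in cortex the array senses well. The supporting evidence comes from a single system, so he should decide on some trials and report on the others.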